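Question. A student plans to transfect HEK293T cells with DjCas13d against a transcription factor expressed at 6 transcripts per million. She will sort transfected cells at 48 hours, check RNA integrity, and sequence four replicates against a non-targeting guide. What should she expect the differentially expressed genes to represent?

Model answer. Untransfected cells might dilute the response, but sorting removes them.

More subtly, a test requiring one particular product can miss real activity, as when the biotin-tagging enzyme AirID labels other proteins without detectably labelling itself. Similarly, DjCas13d can disturb hundreds of genes without visibly cutting ribosomal RNA. That problem, however, depends on plentiful target activating plenty of enzyme. Labs report mixed results, so for abundant targets one checks with an untargeted reporter and prefers hfCas13d, which usually gives similar knockdown with fewer changes.

Abundance should decide the enzyme, and this transcript is scarce. Although no exact cutoff is established, the available evidence supports either enzyme for weakly expressed targets. She should proceed with DjCas13d as planned, expecting changes that mainly reflect loss of the factor.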